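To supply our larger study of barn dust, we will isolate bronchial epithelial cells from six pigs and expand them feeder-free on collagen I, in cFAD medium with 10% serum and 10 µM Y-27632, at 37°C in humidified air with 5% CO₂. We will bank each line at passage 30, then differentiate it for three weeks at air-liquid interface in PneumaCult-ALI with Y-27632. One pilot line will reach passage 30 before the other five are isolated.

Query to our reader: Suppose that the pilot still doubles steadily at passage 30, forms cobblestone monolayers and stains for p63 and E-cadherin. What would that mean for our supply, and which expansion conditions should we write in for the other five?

It helps to start with what the dust study needs, which is an epithelium that seals, makes mucus and carries beating cilia. Steady doubling shows that cells can divide. Cobblestone shape and E-cadherin show that they are epithelial, making fibroblast overgrowth unlikely, and p63 shows that they resemble basal cells. None of these shows what their daughters can become.

Could a line pass every check and still be useless? Each passage rewards cells that attach and divide quickly, and nothing rewards keeping the ability to make cilia. Y-27632 helps cells survive and keep cycling, while prolonged growth in serum without feeders can favour a squamous state. Such cells still carry p63 and E-cadherin. Thirty passages give them ample time to take over, and PneumaCult-ALI cannot be counted on to reverse that. Because differentiation comes after banking, you would discover the loss with no younger cells to return to.

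That does not mean the recipe is the thing to change. Feeders, lower oxygen or additional inhibitors might help, but none guarantees normal differentiation after thirty passages, and your medium would already have shown that it supports growth. Time in culture is the exposure you can most surely reduce. Even successful differentiation of the pilot would speak for only one pig.

Nor should supply require so many passages. At a one-to-four split, a million cells become about sixty million in three passages, and each thawed vial can expand another sixteenfold in two more.

The pilot would show plentiful cells, but not a usable airway supply. Lost differentiation by passage 30 is a substantial risk, though unproven here. Keep the stated medium, coating and atmosphere for the other five, but bank at passages 2 to 3 and use by about passage 5. Release each bank only after a thawed vial forms a ciliated, mucus-producing barrier at air-liquid interface. I am fairly confident these early cells will serve.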